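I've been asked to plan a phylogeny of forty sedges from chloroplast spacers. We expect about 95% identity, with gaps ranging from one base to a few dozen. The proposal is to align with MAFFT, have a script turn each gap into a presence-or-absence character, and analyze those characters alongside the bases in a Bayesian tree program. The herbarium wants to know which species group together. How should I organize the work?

Every one of those extra characters will depend on where MAFFT puts a gap, and high identity is no guarantee of correct placement. In small simulated families at about 94% identity, ClustalW errors leave dnamlε no better at branching order than treating gaps as missing, possibly because unrelated bases get pushed into common columns.

I have a different aligner, a larger tree and real DNA, and our coding counts a long gap once instead of column by column. I can't assume either the same loss or a benefit, so I need a test of this pipeline.

I'll simulate 300 forty-species data sets with realistic spacer lengths, divergence and tree shapes, including the long gaps. Scoring the true alignments would skip the very step I distrust, so I'll remove the gaps and send the sequences through MAFFT and our script. Then I'll infer trees with and without the gap characters and compare, for each data set, the fraction of true groups recovered.

The gap characters go into the sedge analysis only if their average gain exceeds sampling error. Failing that, I'll leave gaps as missing.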